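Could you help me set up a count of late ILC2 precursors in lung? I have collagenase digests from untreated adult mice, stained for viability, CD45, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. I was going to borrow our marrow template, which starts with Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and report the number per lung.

A quick count with that template could make the precursors seem almost absent. In marrow, α4β7 declines as IL17RB rises, while IL18Rα stays on until after ST2 appears.

Leave α4β7 ungated. Within live CD45⁺ singlets, select Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺ cells, and count the PD-1⁻ IL17RB⁺ fraction. Display its α4β7 afterward to see what your template would have excluded.

Report these cells as presumptive precursors, because their identity is less certain in lung. Reset the boundaries using lung controls, and test whether sorted cells produce ILC2s in culture.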